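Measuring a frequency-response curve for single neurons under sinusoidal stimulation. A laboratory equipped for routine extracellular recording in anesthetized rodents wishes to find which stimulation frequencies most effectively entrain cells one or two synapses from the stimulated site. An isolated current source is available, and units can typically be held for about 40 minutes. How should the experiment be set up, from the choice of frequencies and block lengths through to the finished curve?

I would test eight frequencies, such as 2, 5, 10, 20, 40, 80, 140 and 200 Hz, at one amplitude. Use 30-second blocks with one-second ramps and 20-second gaps, in three separately randomized passes that each include a sham. With five minutes of baseline, this takes about 28 minutes, leaving time for a second amplitude at the best frequency.

Choose the current in pilot animals, aiming for clear but submaximal locking without clipping. For skull electrodes, 50 to 300 µA is a reasonable starting range. Record the current across a series resistor through an isolated input on the acquisition clock, as both phase reference and check on high-frequency output. Keep anesthesia and temperature steady.

Exclude ramps, confirm that spike shape is independent of phase, and calculate pairwise phase consistency, which is unbiased by spike count. Aim for several hundred spikes per frequency. For cells below about 5 spikes/s, use fewer frequencies and longer blocks.

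Inspect phase histograms at every frequency. Downstream of folded tissue such as the cerebellum, cells can fire at two opposite phases, which cancel in this score and can flatten the tuning peak. For such sites, also plot the curve with phases doubled, which aligns the two peaks, and judge responsiveness from the larger score, treating sham identically.

Plot each unit against log frequency alongside sham, then average, bootstrapping by animal. Add firing rate and preferred phase, since the slope of unwrapped phase against frequency estimates delay and helps distinguish synaptic drive from direct polarization. Recording at the stimulated site too shows whether tuning arises there or downstream. Fill in frequencies around the peak in later animals.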